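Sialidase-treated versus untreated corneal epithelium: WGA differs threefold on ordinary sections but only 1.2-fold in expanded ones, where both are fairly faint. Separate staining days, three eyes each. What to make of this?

I'd put more trust in the threefold difference. The expanded result is probably compressed by lost WGA signal, and isn't good evidence for a smaller sialidase effect. With both groups faint, background dominates: true signals of 3 and 1 on a background of 9 give exactly 1.2-fold.

These are the explanations I'd check, in order:

- WGA may be poorly retained, because it has few lysines for AcX to anchor. If you stain before gelation and digest with proteinase K, lectin and mucin fragments can wash out, and expansion dilutes what remains. The loss varies between labs, so compare integrated signal from the same tissue volume before and after digestion in PBS. If it drops sharply, try biotinylated WGA followed by acrylamide-modified streptavidin before anchoring. The streptavidin joins the gel directly, and you label it with a biotin-coupled dye after digestion. Alternatively, use SDS and heat denaturation and stain afterwards.
- Background may be hiding a surviving difference. Subtract the level in a matching gel without WGA, then measure integrated intensity across the apical band per unit of original length. If the ratio moves toward three, that was much of the problem.
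- Staining day may contribute. If treated and untreated eyes were stained on different days, treatment is confounded with batch and even the threefold figure is provisional. Stain them together with one WGA dilution and identical imaging settings.
- Processing may change what WGA detects. It binds N-acetylglucosamine as well as sialic acid, so losing sialylated mucins, or exposing internal sites when staining after expansion, would favor signal that sialidase can't remove. Succinylated WGA, which doesn't bind sialic acid, helps test this.

Start with background subtraction, since you may be able to estimate it from existing images. Then run adjacent sections from all six eyes through both methods in one batch, plotting each eye as one replicate. PNA is a useful independent check because its binding should rise after desialylation.

If the expanded signal stays faint, quantify the effect on ordinary sections and use expansion only for localization.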